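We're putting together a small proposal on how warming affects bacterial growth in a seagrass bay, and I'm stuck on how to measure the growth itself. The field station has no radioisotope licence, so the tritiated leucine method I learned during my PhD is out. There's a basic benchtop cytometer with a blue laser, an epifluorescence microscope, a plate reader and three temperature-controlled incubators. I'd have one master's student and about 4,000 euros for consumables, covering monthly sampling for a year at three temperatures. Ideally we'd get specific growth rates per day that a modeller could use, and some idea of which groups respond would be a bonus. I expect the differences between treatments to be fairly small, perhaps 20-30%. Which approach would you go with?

I'd use dilution cultures counted on your cytometer, which give specific growth rates directly, without conversion factors.

Each month, mix one part 1.2 µm filtered bay water with four parts 0.2 µm filtrate to minimise grazing. Incubate 250 mL acid-washed polycarbonate bottles in the dark at ambient, +2 and +4 °C, with four or five replicates each. Sample every 6-8 hours for 48 hours, longer in winter. Fix with 0.5% glutaraldehyde, stain with SYBR Green I, and take the slope of ln(abundance) against time during exponential growth.

Count every bottle at time zero, since assuming a 20% start would inflate growth. Roughly a tenth of coastal bacteria can pass 0.2 µm, putting you nearer 30%. Passage varies and these cells can grow, so count and incubate a filtrate-only bottle each month.

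A 20-30% difference should be detectable across the year, though not necessarily every month. Run a pilot to check replicate scatter and timing, and rotate treatments among incubators. If scatter is high, widen the steps to +3 and +6 °C. Roughly 1,300 counts should fit your budget.

Tell the modeller that these are potential rates, since dilution reduces competition, filtration can release substrates and viruses remain. Undiluted bottles alongside would give net rates with grazing.

For groups, high and low nucleic acid populations come free with the counts. Freeze start and end filters for CARD-FISH on three or four groups in selected months. Take start filters from the mixture, as filtrate enriches it in small cells like SAR11. If undisturbed single-cell activity matters more, HPG labelling with click chemistry suits your microscope, but it won't give rates per day.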